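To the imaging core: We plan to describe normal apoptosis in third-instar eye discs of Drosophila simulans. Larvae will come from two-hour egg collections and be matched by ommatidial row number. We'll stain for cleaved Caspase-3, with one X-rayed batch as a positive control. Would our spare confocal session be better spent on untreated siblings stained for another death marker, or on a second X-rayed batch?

Staging is the usual concern in a different species, but your row counts take care of it. What remains untested is whether a readout that registers injury can also register routine turnover. Large responses can be visible to quite insensitive methods, however often you repeat them. Another X-rayed batch would therefore leave you just as liable to conclude, wrongly, that simulans loses hardly any cells.

Please book the untreated siblings. In melanogaster, Caspase-3 staining can be strong after induced death yet miss a normal band ahead of the furrow that anti-cleaved Dcp-1 reveals. Not every lab sees that band, so it needs checking in your species.

Start Dcp-1 at 1:200, on separate discs because both primaries are rabbit, and add phalloidin to locate the furrow. We'll hold settings and threshold constant and measure the labeled fraction of the anterior eye field. Wait for that before calling apoptosis low, and describe two blank stains only as little death detected under these conditions.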